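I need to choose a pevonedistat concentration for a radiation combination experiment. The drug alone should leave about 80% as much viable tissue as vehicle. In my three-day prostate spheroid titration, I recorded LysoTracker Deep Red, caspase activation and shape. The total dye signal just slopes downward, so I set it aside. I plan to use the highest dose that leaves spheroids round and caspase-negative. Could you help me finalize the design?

Choose the dose from the Deep Red curve you set aside. The dye labels living outer layers, and its total generally follows ATP. Although pevonedistat can induce senescence, a decline is expected over three days, because reduced growth outweighs any slight brightening.

Caspase and shape can respond at severalfold higher doses. A round, caspase-negative spheroid may already have only half the viable tissue of a control, leaving less room to detect an effect of radiation.

Subtract background, normalize totals to vehicle, and fit a descending curve, using two phases if necessary. Read off the concentration giving 0.8. For a single sigmoid falling from one to zero, that is EC50 × 0.25^(1/h), where h is the positive Hill slope.

Test that concentration, half of it and double it, measuring ATP in the same wells after imaging. Then run vehicle, drug, radiation and combination groups at the confirmed dose. Keep ATP in that run too, since evidence for the dye covers only a few drugs and short exposures, and irradiated spheroids could differ.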